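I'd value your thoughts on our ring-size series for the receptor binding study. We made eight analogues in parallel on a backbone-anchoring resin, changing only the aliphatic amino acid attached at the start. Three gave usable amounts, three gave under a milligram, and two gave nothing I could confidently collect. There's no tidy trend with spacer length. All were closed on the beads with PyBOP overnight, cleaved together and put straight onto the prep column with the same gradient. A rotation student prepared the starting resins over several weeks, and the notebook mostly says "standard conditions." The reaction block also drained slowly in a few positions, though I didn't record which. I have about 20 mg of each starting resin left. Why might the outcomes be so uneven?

I'd suspect the starting resins first. They were made separately over weeks with no recorded loadings, and attaching free amino acids is sensitive to how fully they dissolve and how water is removed, so ask the student which solvent and drying agent they used. Ring size can affect closure irregularly, but you can't infer that from these yields yet.

Next comes the block, where slow drainage could have left piperidine or other reagents behind and spoiled couplings. Time solvent through each position and replace slow frits. Third is real variation in cyclisation, with some analogues staying linear or forming dimers. Finally, some products may have precipitated before injection or missed your collection window, so check any surviving crude, filters and column washes by LC-MS.

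The quickest test is to measure all eight loadings. If the resins are Fmoc protected, treat duplicate dried 2 to 3 mg portions with 20% piperidine in DMF and read at 301 nm. If not, protect a sample with Fmoc-Cl first. Loadings that track your yields would largely settle it. Remake the poor resins side by side with fresh reductant and one written procedure, and assay each before use. On indole aldehyde resin, use the free amino acids in 3:2 acetic acid/methanol, driving imine formation with plenty of 3 Å molecular sieves, removed before reduction. Trimethyl orthoformate can give much lower loading there. On other aldehyde resins, compare both drying agents on a small scale, or use soluble, suitably protected amino esters.

If the loadings are similar, take 10 mg each of one good and two bad resins through the synthesis in fritted syringes, cleaving samples before and after cyclisation. Missing or truncated precursor points to assembly, most likely the difficult acylation of the anchored secondary amine, so double couple there with HATU or a symmetrical anhydride. If clean precursor survives cyclisation, confirm both ends are deprotected, then try 3 equivalents of PyAOP and 6 of DIPEA, renewed after two hours. Dimers call for loading nearer 0.1 to 0.2 mmol/g, or cyclising a protected precursor in solution at about 1 mM. Check isotope spacing, since a doubly charged dimer can pass for your monomer.

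If all three now work, the block or purification was probably responsible. Repeat in syringes, with an analytical run on each crude before prep.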